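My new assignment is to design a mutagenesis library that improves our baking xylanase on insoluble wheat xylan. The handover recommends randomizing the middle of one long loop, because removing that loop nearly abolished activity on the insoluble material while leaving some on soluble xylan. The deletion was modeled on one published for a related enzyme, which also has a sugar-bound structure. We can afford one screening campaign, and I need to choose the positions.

I could waste the whole screen if that borrowed deletion merely clipped a sugar-binding hinge residue. Activity on easier xylan cannot rule that out. I will first mark contacts near both endpoints in the structure, then make an interior deletion sparing them, an add-back of the suspect alone, and its alanine mutant in intact enzyme. I will compare the amounts giving equal conversion of insoluble xylan over a thousandfold titration. If only the alanine mutant of those three suffers, the hinge explains the defect, and our reason for targeting the middle disappears.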